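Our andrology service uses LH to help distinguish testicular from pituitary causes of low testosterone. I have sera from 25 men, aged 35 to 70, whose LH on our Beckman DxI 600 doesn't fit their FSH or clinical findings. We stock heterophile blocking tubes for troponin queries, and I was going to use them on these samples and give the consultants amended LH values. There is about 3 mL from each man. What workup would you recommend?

Please don't amend any report from a blocked DxI result alone. Tubes that work for another analyte can add false signal in this LH assay. Many samples will stay close to baseline, but be prepared for a substantial minority to increase between twofold and fortyfold. In your service, that could make a pituitary problem look like testicular failure and cost a man his scan.

Start with the package insert, where you will find goat anti-mouse antibodies on the particles. Their reaction with the blocker's mouse antibodies is the likeliest explanation, although it remains unconfirmed. Your most useful step is therefore to send untreated serum to a laboratory with a different assay, such as Roche Cobas.

To learn whether the tubes contribute anything, continue as follows.

1. Prepare a blocked and an unblocked aliquot from each patient and from several men without interference. Measure both aliquots on both analyzers.
2. Use the unblocked pairs to find the routine bias. Beckman may ordinarily read somewhat lower than Roche.
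3. Run replicates, calculate CV as standard deviation divided by mean, and flag any treatment effect larger than about 2.8 × CV.
4. Chart blocked/unblocked ratios on a log axis. Summarize their median and range, along with the percentages at or above 2 and at or below 0.5. Do a Wilcoxon signed-rank test, but inspect individual men whatever its P value.
5. Check flagged results against Roche. If Beckman rose while Roche stayed put, treat the rise as an artifact and do not report it. If Beckman fell into line, real interference is likely.
6. Keep pursuing any unexplained gap between unblocked results. Neither an increase nor a flat response clears the sample. Beckman can advise on blockers for interference involving goat antibodies or the alkaline phosphatase label.

Evidence in adults is sparse, and tube products may differ. Your paired measurements will indicate how often this happens in your patients.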